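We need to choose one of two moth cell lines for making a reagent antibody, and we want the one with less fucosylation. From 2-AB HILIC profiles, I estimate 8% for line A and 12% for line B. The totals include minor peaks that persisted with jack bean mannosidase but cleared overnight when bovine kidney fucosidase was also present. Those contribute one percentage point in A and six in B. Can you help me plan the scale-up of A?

Wait before scaling up, because those minor peaks decide your ranking. Without them, A is at 7% and B is at 6%.

Their disappearance does not establish fucose. Your fucosidase may contain β-N-acetylglucosaminidase at up to around 0.2%, which could uncap GlcNAc-terminated glycans overnight and leave them open to mannosidase. Line B might simply make more of those glycans.

1. Treat material from each line with glucosaminidase alone and compare it with untreated material. Disputed peaks that move carry terminal GlcNAc.
2. Measure those peaks' masses, since terminal GlcNAc and fucose can coexist. Accept only compositions that include the 146.06 Da fucose residue. An extra GlcNAc adds 203.08 Da.
3. Run a fucose-free, GlcNAc-ended standard through your exact fucosidase conditions, as the contaminant is only a suspect so far. If it loses GlcNAc, switch to recombinant enzyme.
4. Rebuild both totals from confirmed fucosylated peaks, using undigested areas.

Then compare the lines across replicate cultures. If the gap is within ordinary variation, choose on yield and growth.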